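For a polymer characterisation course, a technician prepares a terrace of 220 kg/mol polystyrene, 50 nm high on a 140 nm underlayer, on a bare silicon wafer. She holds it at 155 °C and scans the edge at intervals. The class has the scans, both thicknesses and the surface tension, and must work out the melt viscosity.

Surface curvature drives a flux (γ/3η)(h³ + 3bh²)∂³h/∂x³, with surface tension γ, viscosity η and slip length b. On smooth amorphous fluoropolymer, polystyrene above roughly 100 kg/mol retains b near 300–350 nm even in slow levelling, and the second term would dominate a film this thin.

This film lies on bare silicon, where slip is negligible. Setting b = 0 and conserving volume gives the ordinary equation, ∂h/∂t = −(v/3)∂/∂x[h³∂³h/∂x³]. Fit v to the scans using the measured thicknesses, and report η = γ/v without correction.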